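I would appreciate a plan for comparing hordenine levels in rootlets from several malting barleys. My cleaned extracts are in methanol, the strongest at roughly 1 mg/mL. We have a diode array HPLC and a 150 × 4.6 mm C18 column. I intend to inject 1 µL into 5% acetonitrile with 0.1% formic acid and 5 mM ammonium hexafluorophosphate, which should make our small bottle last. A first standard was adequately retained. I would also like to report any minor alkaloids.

Buy more salt and change the sample solvent, as these will make the most difference. Hexafluorophosphate is a chaotropic counterion that helps hold protonated hordenine on C18. When it is dilute, even 1 µL of methanolic sample, less than 0.1% of your void volume, can give a deformed peak that looks different on every run. You might then count a shoulder as another alkaloid. The plug may upset the local counterion equilibrium, although the cause is unproven.

Begin with 20 mM ammonium hexafluorophosphate in the aqueous portion, 5% acetonitrile and 0.1% formic acid throughout, at 25 °C. Exchange the extracts into mobile phase, checking recovery, and dissolve your calibrants in it too. If you really must keep both the low salt and the methanol, reduce the injection to 0.5 µL.

Next, find the retention factor from the peak time tR and dead time t0, using k = (tR − t0)/t0. If runs are too long, warm the column or add acetonitrile before touching the salt. Expect log k to decline about linearly with organic fraction. Should you explore salt concentration C, measure several levels from 5 to 40 mM and fit k = a + b ln C. That curve predicts retention only.

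Then inject your richest extract about six times, exactly as you will run the samples, and superimpose the traces. Look at tailing, width and shoulders, because areas can agree while shapes change. Do not skip this, since the suggested amounts derive from nicotine on one column brand and your limits may differ.

If the shape wanders, compare methanol with mobile phase at the same hordenine load. Follow that with different volumes containing the same mass, which separates a solvent effect from overload.

Finally, check each minor peak's UV spectrum against hordenine's. A match could mean either hordenine itself or a close relative, so confirm its identity before listing it.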